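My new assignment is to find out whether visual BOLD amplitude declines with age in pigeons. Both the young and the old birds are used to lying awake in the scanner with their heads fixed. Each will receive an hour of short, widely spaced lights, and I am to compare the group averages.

Each average pools trials spent watching with trials spent dozing, so sleepier birds could masquerade as birds with weaker vision. Subject to ethical and veterinary approval, both groups will go without water overnight, get about 0.2 ml for 1 s with every light, and drink freely afterward. Sipping scarcely shifts a rigidly held skull. I will handle reward activity by recording jaw movements and comparing only the visual entopallium, accepting that its response includes water. The benefit is unmeasured, so I will confirm that both ages keep drinking throughout.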